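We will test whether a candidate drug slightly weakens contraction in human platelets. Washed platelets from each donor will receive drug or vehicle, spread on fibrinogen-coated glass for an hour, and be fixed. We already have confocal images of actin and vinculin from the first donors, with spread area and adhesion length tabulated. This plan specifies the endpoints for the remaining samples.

The expected weakening is slight, and mild myosin inhibition loosens molecular packing while barely changing adhesion length. Length and area will therefore serve as controls. Using STORM and DBSCAN, we will measure vinculin nanocluster area and density (localisations divided by cluster area), expecting larger, sparser clusters. Using STED, we will measure background-subtracted integrated F-actin intensity divided by bundle width, and median myosin IIA cluster intensity, expecting both to fall. Each donor's conditions will be stained and imaged identically and compared in pairs. Because packing is indirect and supporting evidence is limited, we will confirm force on microposts.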